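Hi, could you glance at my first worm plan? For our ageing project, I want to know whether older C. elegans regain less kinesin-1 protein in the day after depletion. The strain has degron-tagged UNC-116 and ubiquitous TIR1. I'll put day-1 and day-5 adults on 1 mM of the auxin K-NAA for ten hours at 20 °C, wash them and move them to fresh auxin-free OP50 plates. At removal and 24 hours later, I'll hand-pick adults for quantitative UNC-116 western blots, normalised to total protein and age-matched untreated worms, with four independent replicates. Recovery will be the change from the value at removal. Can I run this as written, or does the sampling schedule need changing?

Suppose we see a smaller rise in the older worms. Before calling that poorer recovery, we should ask whether they simply make less UNC-116 normally, or were depleted less and so had less to regain. Age-matched untreated worms deal with the first possibility. The removal sample exposes the second, since we will see each age's starting point and can judge the gain against it.

Progeny could also flatter the young group, because day-1 adults will lay plenty of eggs during recovery. Hand-picking keeps the resulting larvae out of the lysate, and a day is too short for them to be mistaken for adults. Embryos still inside the mothers will contribute some protein, and the untreated worms only partly account for that. We are therefore measuring whole-animal recovery, which suits the question, although it would not support a claim about neurons specifically.

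The strongest remaining rival is lingering K-NAA. Degradation need not stop at the wash, and older worms might clear the compound more slowly. That would matter if we were claiming slower synthesis, but we are asking how much protein returns within a day, and clearance is part of that outcome. Extra time points would describe the curve without cleanly separating those causes. Recovery might also be slight at both ages, or complete at both, yet either would still tell us about the interval we chose.

As for the measurement, subtracting a faint removal band is reasonable on a quantitative blot, because a small error near zero barely moves a substantial gain. Four independent replicates should show a large age effect, though a subtle one could remain unresolved.

Let's run it as written, sampling at removal and 24 hours later. I am fairly confident that this schedule answers your question, and I see no reason to add time points. The result will tell us about net whole-worm UNC-116 regained in the first day at each age.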